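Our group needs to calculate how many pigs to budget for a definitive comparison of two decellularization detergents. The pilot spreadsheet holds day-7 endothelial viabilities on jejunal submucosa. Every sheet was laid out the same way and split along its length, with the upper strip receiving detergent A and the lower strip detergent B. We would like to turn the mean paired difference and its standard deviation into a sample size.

The calculation depends on what that difference contains. These sheets have adjacent smooth and wrinkled regions, which a lengthwise split can separate. Write each reading as:

viability = pig baseline + region effect + detergent effect in that region + error.

Subtracting within a pig removes the baseline. If A received wrinkled tissue and B smooth tissue, the expected remainder is:

gap = (A − B on smooth) − (smooth − wrinkled under A).

The second term can be around 40 percentage points even when DNA, collagen and histology match. It can reverse the gap's sign, and averaging more pigs never removes it. Its size is too poorly established to use as a correction, so this pilot cannot supply the detergent effect.

The term disappears when both detergents receive the same region. Repeat the pilot, randomizing pieces of each visually identified region between detergents in every pig. For each region, obtain the standard deviation s of the per-pig day-7 differences. For a worthwhile difference d, 80% power and two-sided 5% significance, budget approximately 7.85(s/d)² + 2 pigs, using the larger regional answer.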